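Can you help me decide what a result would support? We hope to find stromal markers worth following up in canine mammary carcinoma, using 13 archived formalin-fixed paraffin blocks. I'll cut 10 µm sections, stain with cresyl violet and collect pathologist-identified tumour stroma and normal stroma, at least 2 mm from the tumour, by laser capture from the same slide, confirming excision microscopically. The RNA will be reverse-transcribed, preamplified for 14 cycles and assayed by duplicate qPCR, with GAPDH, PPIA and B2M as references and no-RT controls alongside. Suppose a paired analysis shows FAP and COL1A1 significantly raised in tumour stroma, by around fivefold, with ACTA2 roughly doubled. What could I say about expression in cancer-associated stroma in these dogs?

The first thing I would weigh is whether cancer cells caught at the dissection edge could supply the signal. A 10 µm section can hide some, and epithelium yields more RNA per area than collagenous stroma. Suppose, roughly, that it contributes 10% of the reference RNA. To create a fivefold rise, those cells would need about 40 times the normal stromal level of FAP and COL1A1. These are predominantly fibroblast genes, so carcinoma cells would more probably add reference RNA and shrink your difference. Pathologist-guided capture with microscopic confirmation makes heavy contamination unlikely anyway.

ACTA2 has less margin. At the same contamination level, cells expressing about 11 times the normal stromal amount would double it. Myoepithelium, which often proliferates in canine mammary tumours, and vascular smooth muscle both express it strongly. Your dissection should exclude most myoepithelium, and a rise alongside FAP and COL1A1 fits activated fibroblasts well, but ACTA2 alone would not identify the cell responsible.

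I would also consider whether scarce, fragmented RNA or preamplification could distort the comparison. Fourteen cycles give at most about 16,000-fold amplification, which should be well short of plateau for this input. Each pair shares its block, fixation and staining, so degradation and assay-specific efficiency should largely cancel with short amplicons. A spurious fivefold change would need a consistent error of about 2.3 cycles relative to three references, which is unlikely if they agree and the targets amplify comfortably above the detection limit.

You could say that, in these dogs, cancer-associated stroma has about fivefold higher FAP and COL1A1 mRNA and roughly twofold higher ACTA2 mRNA than matched normal stroma, relative to the reference genes. That is consistent with fibroblast activation and justifies following up these markers, particularly FAP and COL1A1. It describes the stromal compartment as a whole, so immunostaining or in situ hybridisation would be the next step to distinguish more expressing cells from more expression per cell.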